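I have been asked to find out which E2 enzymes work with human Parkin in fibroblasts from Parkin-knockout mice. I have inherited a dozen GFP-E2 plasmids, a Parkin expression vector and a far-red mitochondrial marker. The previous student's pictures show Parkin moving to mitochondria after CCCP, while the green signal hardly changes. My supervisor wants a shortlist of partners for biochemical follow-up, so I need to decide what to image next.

I should coexpress Ash-tagged Parkin C431A with each E2 fused to tetrameric Azami-Green. E2 contacts are brief, so a true partner carrying ordinary GFP can stay diffuse. C431A blocks ubiquitin transfer, and multivalent binding holds the partners together in visible foci.

The Ash tag matters most. GFP- or HA-tagged C431A is recruited poorly because it cannot deposit ubiquitin for PINK1 to phosphorylate. Self-association, even through dimeric GST, bypasses that feedback, probably because each molecule docked on phospho-ubiquitin brings others along.

1. I will check recruitment first, since the evidence comes from overexpression in one cell line. I will compare wild type and C431A, each with HA or Ash, after three hours of CCCP or vehicle, scoring over 100 cells in each of three experiments. Adding A320R, which disrupts phospho-ubiquitin binding, should abolish the rescue. A Phos-tag gel can confirm Parkin phosphorylation.
2. I will keep each E2's catalytic cysteine, because loaded ubiquitin stabilizes binding. Any transmembrane anchors must go, since those fusions can distort organelles.
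3. I will image before and after depolarization, because some E2 fusions are nuclear or punctate from the start.
4. For each cell, I will divide the green intensity overlapping the mitochondrial marker by total green intensity. A partner should show a rise after CCCP.
5. I will run Azami-Green alone and binding-defective UBE2L3 F63R as specificity controls. Neither should be recruited.
6. I will verify that each hit loads ubiquitin, then test it with active Parkin on isolated damaged mitochondria across tenfold enzyme dilutions. Some recruited E2s support little ubiquitination.

My shortlist needs separate columns for binding and activity, because foci establish only binding. I also cannot use these images to claim normal recruitment kinetics or restored mitophagy.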